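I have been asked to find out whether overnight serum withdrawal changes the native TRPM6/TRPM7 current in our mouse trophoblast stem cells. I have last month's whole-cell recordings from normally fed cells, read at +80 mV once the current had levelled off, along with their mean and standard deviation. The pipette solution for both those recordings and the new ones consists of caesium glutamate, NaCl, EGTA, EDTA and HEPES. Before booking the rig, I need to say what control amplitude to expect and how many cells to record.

Can I carry last month's amplitude forward? That would go wrong if I measured it without nucleotide and then added MgATP for the real experiment. Native TRPM6 only shifts the IC50 from about 1.5 mM to about 3.2 mM in these cells, despite the insensitivity reported for overexpressed heteromers, so 5 mM MgATP would leave roughly 30% of the current.

Our recipe contains no nucleotide, though, and it is the same for both sets of recordings. The cell's own ATP washes out during dialysis, just as it did last month. The plateau I have is therefore the control plateau I should expect, and I will use it as it stands.

I will choose the smallest difference worth detecting, d, and take about 16 × (SD/d)² cells per group for 80% power at a two-sided 5% level, adding a few for lost seals. Then I will alternate fed and starved dishes, read the current at +80 mV at around 400 seconds, and divide by capacitance. I can book the rig today.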